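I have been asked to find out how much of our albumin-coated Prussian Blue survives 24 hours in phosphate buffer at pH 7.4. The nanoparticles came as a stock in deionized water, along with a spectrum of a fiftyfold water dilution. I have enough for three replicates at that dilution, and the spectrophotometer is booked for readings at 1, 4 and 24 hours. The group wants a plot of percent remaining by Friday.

First I need to read each replicate within a minute of mixing it into the phosphate buffer, because that reading is its 100%. The water spectrum cannot serve. At pH 7.4 the band moves to shorter wavelengths and drops by about a fifth within seconds. Acid reverses this change, whereas real decomposition takes hours. Against water, a sample that was 85% intact would look about 68% intact.

I will bring the buffer to the assay temperature, blank on it, add stock, mix and read at once. I will stay at the peak found in buffer, probably 685–690 nm. With blank-corrected values, percent remaining is 100 × A(buffer, t) / A(buffer, 0). I should also confirm that the pH holds, since drift changes absorbance too.

Our batch may have a different step, so a fixed correction will not do. I will take several readings in the first few minutes and extrapolate back to mixing if they fall quickly. A water dilution can run alongside as a separate stability control.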